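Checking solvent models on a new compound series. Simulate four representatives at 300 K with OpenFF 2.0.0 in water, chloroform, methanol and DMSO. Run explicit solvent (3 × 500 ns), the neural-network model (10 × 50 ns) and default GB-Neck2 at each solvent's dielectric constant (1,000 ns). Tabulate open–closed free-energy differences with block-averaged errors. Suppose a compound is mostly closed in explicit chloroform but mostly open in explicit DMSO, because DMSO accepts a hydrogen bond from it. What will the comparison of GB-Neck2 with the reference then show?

I start with what GB-Neck2 knows about each solvent, which here is only its dielectric constant. Polar solvation scales roughly as 1 − 1/ε, giving 0.79 for chloroform, 0.97 for methanol, 0.98 for DMSO and 0.99 for water. If the open form gains, say, 3 to 5 kcal/mol of polar solvation, moving from chloroform to DMSO favours it by roughly 0.6 to 0.9 kcal/mol. That shift would appear whether or not the solvent accepted hydrogen bonds, whereas going from 90% closed to 90% open needs about 2.6 kcal/mol.

Could tuning for water make this baseline unfair? It can offset the free energies, perhaps enough to match one solvent by luck. But refitting shared radii would still leave the three polar solvents almost identical and supply no term for acceptor strength, so tuning is unlikely to explain the missing contrast.

I therefore expect GB-Neck2 to shift modestly in the right direction but substantially underestimate the chloroform-to-DMSO change, most likely leaving the compound too closed in DMSO, with nearly the same result in methanol and water. I would tabulate that between-solvent change alongside the individual values, and read the shortfall as a real limitation of a dielectric-only model.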